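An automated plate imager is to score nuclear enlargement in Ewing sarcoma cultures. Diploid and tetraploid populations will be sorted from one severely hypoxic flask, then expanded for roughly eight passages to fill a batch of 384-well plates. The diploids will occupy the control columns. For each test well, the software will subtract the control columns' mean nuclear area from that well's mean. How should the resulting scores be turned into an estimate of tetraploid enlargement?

The control columns share the test wells' hypoxic history, and many divisions separate them from the sort. Write their area as B + P + d, where B is normal diploid area, P is a plate offset, and d is any enlargement since sorting. Tetraploid wells read B + P + t. Subtraction gives t − d, from which t alone cannot be recovered.

Nor can d be assumed to be zero. In SK-ES-1, exposed diploids start at normal size but resemble the tetraploids after 6–10 passages, driving the score towards zero. The effect is unexplained, and other lines need their own check. Never-exposed diploids show no such shift, so they supply B + P, and subtracting them yields t.

It follows that you should sort both ploidies from exposed and unexposed flasks, and plate all four beside parental cells just after sorting and again at use. Each population's change, relative to the parental wells, shows which has moved. Once the passage-matched, never-exposed diploids prove steady, assign the control columns to them.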